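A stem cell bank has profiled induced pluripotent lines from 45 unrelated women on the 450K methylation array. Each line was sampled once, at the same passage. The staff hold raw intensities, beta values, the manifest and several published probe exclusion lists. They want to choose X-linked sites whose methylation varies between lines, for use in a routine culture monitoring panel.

Start from the signal. A probe reports methylation by binding converted DNA and extending by one base. A variant near its end can alter that signal, so selecting variable sites across unrelated donors can select for genotype.

A polymorphic-probe list comes from overlapping probe positions with a variant catalog. If the variants used omit X, no X probe can be flagged, however variable the donors are. The Chen 2013 polymorphic list flags none, although its cross-reactive companion covers X and Y.

It follows that multiplying the array-wide exclusion rate by the number of X probes cannot predict X losses. The correct quantity is:

X probes flagged = number of unique IDs shared by the list and the manifest's X entries.

Compute this for every list, and read zero as missing coverage. Then filter with a recent annotation that has X entries, ideally spanning the last five bases and extension site. Expect roughly 150–180 X probes at allele frequencies above 1%. Because definitions differ between lists, report the version and threshold alongside the actual removals.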